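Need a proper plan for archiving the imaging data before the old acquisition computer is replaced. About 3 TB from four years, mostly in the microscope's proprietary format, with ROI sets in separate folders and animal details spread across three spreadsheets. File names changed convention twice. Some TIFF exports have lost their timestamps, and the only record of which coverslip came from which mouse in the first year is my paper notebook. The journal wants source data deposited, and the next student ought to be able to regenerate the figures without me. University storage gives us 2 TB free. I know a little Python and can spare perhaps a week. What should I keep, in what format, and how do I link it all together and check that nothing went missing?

Keep every original file unchanged, plus ROIs, spreadsheets and analysis code. The originals usually hold the timestamps, so drop TIFF exports only when you can regenerate them. Convert just the recordings behind your figures to OME-TIFF with Bio-Formats.

On day one, copy everything to two 4 TB or larger drives and scan the notebook. Lossless compression may get you under 2 TB. Otherwise, buy extra university space or put the published experiments there first, keeping the full drives in separate buildings.

Spend days two and three building one CSV with a row per recording: unique ID, original path, acquisition time, mouse, coverslip, treatment, ROI file, figure and SHA-256 checksum. Python's pathlib, hashlib and pandas will do most of it. Merge the spreadsheets into one animal table, add the notebook entries and flag uncertain matches. Don't rename anything, as the CSV bridges your naming conventions.

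On day four, compare file counts and checksums against the source computer, and list recordings lacking a mouse or ROI set, and vice versa. Write a README with software versions.

On day five, deposit figure values and code in Zenodo, and images in the BioImage Archive. Have a colleague regenerate a figure on another machine. Keep the old computer until that works, and save the vendor's installer and licence, since some metadata may need that software.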